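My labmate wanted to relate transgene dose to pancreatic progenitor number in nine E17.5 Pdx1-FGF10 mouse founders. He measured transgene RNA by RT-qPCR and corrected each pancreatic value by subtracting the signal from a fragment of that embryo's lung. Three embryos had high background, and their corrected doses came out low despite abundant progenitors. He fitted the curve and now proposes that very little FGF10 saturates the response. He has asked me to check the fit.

The dose values need repair before the fit means anything, because his background may be real expression. The lung passes through a short phase of weak Pdx1 activity, which FGF10 can prolong, probably by sustaining the progenitors involved. Something like half of founders can be expected to have malformed lungs, though the fraction with detectable transcript may differ. Subtracting lung signal would push their doses downward and could create the apparent saturation.

He should drop the subtraction, normalize pancreatic transgene RNA to stable reference genes, and establish background with nontransgenic littermate pancreas and reactions lacking reverse transcriptase. Then he can refit.

He should also analyze lung as an expressing organ in all nine embryos. The six quiet fragments do not clear their donors, since involvement can be limited to one lobe. Every remaining lobe needs its own label, inspection and transgene assay, with in situ hybridization through several planes to find small sources. Repeated lung expression in independent founders would implicate the construct, and lingering PDX1 would support the proposed mechanism.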